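Bafilomycin is meant to stop cells digesting the material they recycle, so that its accumulation reveals turnover. I read that it also turns up an early recycling signal in well-fed cells, probably through reactive oxygen species. Anyone treating those cells as unstimulated could underestimate what starvation does.

My other reading concerned a tagged fragment used to trace yeast prion aggregates. It can hide the enlargement caused by a mutation, possibly by bringing in chaperones that help split them. The chemistry is unrelated, but each tool takes part in the events it is supposed to report.

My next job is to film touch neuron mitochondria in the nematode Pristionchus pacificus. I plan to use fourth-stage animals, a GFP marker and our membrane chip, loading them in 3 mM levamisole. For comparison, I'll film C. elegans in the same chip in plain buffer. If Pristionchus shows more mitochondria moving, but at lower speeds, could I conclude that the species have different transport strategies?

I too would have an active helper inside the measurement, and whatever it changed would look like a property of the specimen. Levamisole takes the place of the blocker or tracer, and species takes the place of starvation or mutation. Those tools shrink a real difference. Mine, given to only one side, could create a false one.

In C. elegans touch neurons, this dose roughly doubles the moving fraction even within the same device, and anterograde speed is about a quarter lower under the drug. Those opposite shifts are just what I would be calling a strategy. I can only suspect that Pristionchus responds likewise, but that is enough to block the conclusion.

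I'll run Pristionchus with chip alone, drug alone and both, using about 15 animals each and constant chip pressure. If both drugged groups depart similarly from the chip-only group, levamisole explains the shift. For the species comparison, I'll use only drug-free recordings, testing fraction and speed separately.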